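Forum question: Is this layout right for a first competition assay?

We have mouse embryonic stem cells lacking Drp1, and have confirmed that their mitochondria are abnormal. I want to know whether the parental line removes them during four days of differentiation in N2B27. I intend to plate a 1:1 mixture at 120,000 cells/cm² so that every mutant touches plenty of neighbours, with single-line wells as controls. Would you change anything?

Best answer: Seed far more thinly, at around 20,000 total cells/cm², including the controls. Defective cells survive on a starvation response, and wild-type neighbours appear to kill them by increasing their L-proline uptake, which shuts that response down. A crowded well probably uses up the proline, making a true loser look resistant. Feed daily with a constant volume containing about 0.2 mM proline. Evidence on density is limited and labs disagree, so also try 10,000 and 40,000 cells/cm². Keep whichever gives the greatest mutant loss relative to mutants alone while the controls stay healthy.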